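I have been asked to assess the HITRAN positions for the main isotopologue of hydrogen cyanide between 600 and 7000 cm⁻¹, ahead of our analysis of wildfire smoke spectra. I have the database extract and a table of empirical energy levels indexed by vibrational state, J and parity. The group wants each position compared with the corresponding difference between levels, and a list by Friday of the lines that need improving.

Looking up both levels by label would be quickest, but that trusts the P/Q/R letter. It can be wrong on many lines whose positions, intensities and lower states are fine. Here an upper J off by one shifts my prediction by roughly 3J cm⁻¹, so near J = 20 I would blame a good position for a 60 cm⁻¹ error.

I will therefore trace the parent list through the reference codes and set incomplete assignments aside. I will pair records by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, at matching temperature and abundance. Branch, upper J and upper parity stay out of the key. The fault is documented only for this isotopologue in HITRAN2020, so I need my own count of disagreements.

For each one, I will find which allowed empirical level reproduces lower-state energy plus wavenumber, then fix branch and parity, saving the originals. Only afterwards will I join on labels, with no wavenumber window. Large residuals that survive belong on Friday's list, with relabellings reported separately.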